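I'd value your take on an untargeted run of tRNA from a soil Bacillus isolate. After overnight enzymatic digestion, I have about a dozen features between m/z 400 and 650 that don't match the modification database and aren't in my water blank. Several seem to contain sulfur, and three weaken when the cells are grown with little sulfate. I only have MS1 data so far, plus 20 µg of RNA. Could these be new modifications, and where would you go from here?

They could be, but I would first suspect incompletely digested RNA and adducts of known nucleosides. Low sulfate also reduces ordinary tRNA thiolation, so that response does not establish novelty.

- Dinucleotides are the best bet above about m/z 550, since modified residues can resist nucleases. Search your masses against pairs of known nucleosides, including thiolated ones such as mnm5s2U with uridine ([M+H]+ 610.121), and against nucleoside monophosphates for the lighter features.
- Salt adducts and source dimers coelute exactly with their parent nucleoside. Reaction products can elute separately, notably those that ct6A and ms2ct6A form with Tris and other amines. If you used Benzonase, venom phosphodiesterase and alkaline phosphatase, also check [M+H]+ about 458.1, since mnm5s2U can emerge partly as a product 154 Da heavier, of unknown structure.
- Reagent contaminants will be missed by a water blank, so run a complete digest without RNA. A no-enzyme sample will reveal carried-over metabolites.

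After that mass search, spend about 2 µg on targeted MS/MS at stepped collision energies. Loss of 132.042 or 146.058 suggests a ribose or methylribose nucleoside, while phosphate fragments and two different bases indicate a dinucleotide.

Use another 3 µg for a harsher digest, with nuclease P1 near pH 5.5 for two hours, then fresh venom phosphodiesterase and phosphatase near neutrality in an amine-free buffer. Features that shrink as known nucleosides rise are digestion intermediates. The +154 product may persist or even grow, so check survivors for the base fragments of known nucleosides.

Freeze the remainder. For any still unexplained, grow cells with 13C, 15N and 34S labels to establish formulas before scaling up for NMR or synthesis.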